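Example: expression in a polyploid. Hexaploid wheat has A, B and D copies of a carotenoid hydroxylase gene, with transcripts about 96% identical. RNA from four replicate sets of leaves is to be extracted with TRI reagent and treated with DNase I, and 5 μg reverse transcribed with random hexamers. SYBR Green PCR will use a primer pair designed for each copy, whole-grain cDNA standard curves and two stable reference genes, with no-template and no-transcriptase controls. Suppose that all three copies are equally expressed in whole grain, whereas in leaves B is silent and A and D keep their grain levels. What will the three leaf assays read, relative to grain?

Let's follow the calibration first. Each assay compares leaf with grain using the same primers, so its own efficiency is handled by its standard curve. The stable reference genes correct for RNA input and reverse transcription, including the different ribosomal RNA content of leaves. With specific primers, we get 1 for A, 0 for B and 1 for D.

The main risk is that the B primers also amplify A and D, which neither negative control would reveal. Suppose each wrong copy is detected at a fraction c of the intended one. Grain gives us 1 + 2c and leaf gives 2c, so B reads 2c/(1 + 2c). At 1% cross-detection, that is about 0.02, and at 10% it is about 0.17. With no discrimination, all three assays would read two-thirds.

How much should we expect? At 96% identity, we have roughly one difference every 25 bases, usually enough to put discriminating bases at the 3′ ends of both primers. Pairs designed that way commonly discriminate a hundredfold or better, whereas obscuring B's loss would take discrimination of only a fewfold. We can confirm this using cloned copies or nullisomic-tetrasomic lines, since melting curves may not separate such similar products.

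We should therefore expect A and D each to read about 1 relative to grain, and B to be undetectable or close to zero. A late B signal of a few percent or less would be compatible with slight cross-priming and would not establish leaf expression.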